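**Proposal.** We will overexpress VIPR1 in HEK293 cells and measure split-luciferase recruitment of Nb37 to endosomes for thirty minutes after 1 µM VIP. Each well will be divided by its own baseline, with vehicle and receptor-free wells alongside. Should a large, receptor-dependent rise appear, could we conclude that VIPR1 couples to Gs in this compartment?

**Review.** Uneven cell numbers are the obvious worry, but dividing by each well's baseline deals with them.

More interesting is the reliance on one marker for identity, which misleads whenever something else contributes much of the marked signal. In retinal cultures, for instance, migrating glia can carry a "neuronal" stain and inflate estimates of axon regrowth. Nb37 has a comparable weakness: like KB1691, it responds to Gq/11 activation, so VIPR1 measurements at the plasma membrane need 1 µM YM-254890, applied 30 minutes beforehand and kept throughout.

That error requires a sizeable Gq/11 contribution where one is looking. You are looking at endosomes, and for VIPR1 under these conditions the contribution there is small. It could not explain a large rise. Run the assay as proposed, subtract the normalised vehicle trace, and interpret such a rise as endosomal Gs coupling.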